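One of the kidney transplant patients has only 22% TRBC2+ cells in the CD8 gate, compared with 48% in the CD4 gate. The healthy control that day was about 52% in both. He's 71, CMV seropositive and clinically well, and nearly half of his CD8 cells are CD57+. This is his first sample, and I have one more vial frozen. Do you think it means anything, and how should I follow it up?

It most likely reflects a benign, CMV-driven expansion of one or a few TRBC1+ CD8 clones, which is common in older transplant recipients. A general staining problem is unlikely to explain the gap between his CD4 and CD8 results. However, your control is a little below the usual 60% or so, and some TRBC2 antibodies miss dim cells, so 22% may be an undercount. Even if the other 78% are all TRBC1+, that is below the commonly used 85% clonality cutoff, but the whole CD8 gate can dilute a clone.

1. Regate your existing file first, comparing CD57+ and CD57-negative CD8 cells. I'd expect very little TRBC2 in the former and a near-normal split in the latter.

2. Check his blood counts, absolute lymphocyte trend and recent CMV and EBV loads.

3. Use the last vial once your panel is ready, including TRBC1, TRBC2, CD3, CD4, CD8, CD57, CD28, TCRγδ and viability. This tests whether the negatives are really TRBC1+, since γδ and NK cells can also express CD8 and CD57. TRBC2 staining varies between labs, so first check that healthy αβ T cells give two distinct clusters with only a few percent double negatives, and try another antibody clone if they don't. Save cells for TCRβ sequencing, ideally sorted by CD57.

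4. Resample in three to six months to see whether it is stable.

Tell the transplant team if you confirm a dominant clone, though clonality alone doesn't mean malignancy. Persistent lymphocytosis, unexplained neutropenia or anemia, splenomegaly, lymphadenopathy or systemic symptoms would warrant hematology review for T-LGL leukemia or another lymphoproliferative disorder.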